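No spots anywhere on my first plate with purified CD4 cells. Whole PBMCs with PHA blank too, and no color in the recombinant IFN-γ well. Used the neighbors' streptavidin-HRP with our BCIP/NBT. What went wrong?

The enzyme and substrate don't match. BCIP/NBT is a substrate for alkaline phosphatase, so HRP gives no color with it, which explains why even the recombinant IFN-γ well is blank. Use streptavidin-ALP with your BCIP/NBT, or pair their HRP with AEC or a precipitating TMB made for ELISPOT.

If you still have the plate, try rescuing it, as the captured cytokine should still be there. Wash well with plain PBS, without azide or Tween, add the HRP substrate and watch for 5 to 30 minutes. If nothing appears, repeat the biotinylated detection antibody for two hours, then streptavidin-ALP for one hour (typically 1:1,000) and BCIP/NBT, washing between steps. Treat rescued counts as qualitative.

Before the next run, mix a little conjugate with substrate in a tube and check that it changes color. Also, purified CD4 cells need antigen-presenting cells to respond well to peptides, so if you haven't already, add autologous monocytes at about one per five to ten T cells, or use CD8-depleted PBMCs, which keep their own.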